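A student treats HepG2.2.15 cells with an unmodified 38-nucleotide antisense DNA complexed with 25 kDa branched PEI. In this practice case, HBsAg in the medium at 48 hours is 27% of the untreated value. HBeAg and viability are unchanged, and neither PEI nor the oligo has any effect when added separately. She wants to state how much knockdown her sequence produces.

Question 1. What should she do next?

She should measure HBsAg after delivering a non-targeting 38-mer with the same strandedness, backbone, dose and PEI-to-DNA mass ratio. Complexes of short DNA and branched PEI can approximately halve the antigen whatever their sequence, without affecting HBeAg or survival. Testing the components separately, or substituting a plasmid, leaves this activity undetected. Its size is not well established across cell lines, so she needs her own value.

Question 2. Suppose that control reads 45% of untreated. How much knockdown belongs to her sequence?

The answer is 1 − 27/45, or 40%, compared with the apparent 73%. This calculation supposes that the sequence effect and the complex effect multiply, so she should also give the 27% and 45% figures.

Question 3. What would support the claim that her oligo destroys its target RNA?

The transcript should be lower than in the matched control, and knockdown should persist with a different carrier whose delivery she has confirmed using labeled DNA. If only HBsAg falls, and only with PEI, the complex is the likely cause.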